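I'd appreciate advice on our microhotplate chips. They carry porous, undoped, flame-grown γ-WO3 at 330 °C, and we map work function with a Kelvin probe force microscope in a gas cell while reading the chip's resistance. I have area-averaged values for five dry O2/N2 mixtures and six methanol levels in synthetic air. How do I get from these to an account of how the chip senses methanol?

First check whether the oxygen mixtures qualify as a band-bending reference. On your oxide, resistance versus work function can be non-monotonic whichever probe you use, possibly because of molecularly adsorbed oxygen. Require both quantities to grow reversibly with oxygen, and ln R to follow φ linearly. If they don't, fit nothing to them.

Then treat methanol separately, since it may still obey ln(R/R_air) = Δφ/(m × 52 meV). Let that slope guide your account. Finding m close to one supports depletion-controlled conduction without proving that surface dipoles stay fixed.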